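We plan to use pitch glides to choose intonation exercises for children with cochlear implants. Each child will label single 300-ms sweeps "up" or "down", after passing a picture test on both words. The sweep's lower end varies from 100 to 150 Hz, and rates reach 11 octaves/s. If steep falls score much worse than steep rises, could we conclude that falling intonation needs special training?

**Best answer:** Most people would ask whether the children understand the words, but your picture test covers that.

I'd be more concerned that your conditions differ in something besides the property being scored. When a second trait feeds a measure, cases rich in it seem to have more of the first. Bacterial colonies ranked for surfactant activity by their halos can come out in the wrong order, probably because some surfactants simply travel farther.

Your second trait is pitch height. Listeners tend to call high sounds "up", even when random variation makes height useless. Your steepest falls start over three octaves above their base, so a child with no special weakness for falls may call them "up". You could prescribe training for a response habit.

So no, test discrimination first. Play a reference, then its copy and its reversal in random order, all covering one frequency range, and ask which differed. Keep the steep rates, since implanted children's thresholds average roughly 2.5 octaves/s. Fit each direction with generous room for lapses, and take the combined threshold at a low criterion, d′ = 0.77.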